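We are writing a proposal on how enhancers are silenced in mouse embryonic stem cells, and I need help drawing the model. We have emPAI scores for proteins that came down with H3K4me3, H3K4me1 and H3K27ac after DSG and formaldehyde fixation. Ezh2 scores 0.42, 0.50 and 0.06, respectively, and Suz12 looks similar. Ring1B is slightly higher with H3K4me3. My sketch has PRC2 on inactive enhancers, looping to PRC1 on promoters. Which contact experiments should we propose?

Establish the locations before planning contact experiments, because these numbers do not place the two complexes on different elements. Each pulldown reports marks over all the DNA a complex covers. Both complexes extend broadly around repressed promoters, where H3K4me3 and H3K4me1 can be comparably sparse. Nearly equal scores are the expected result, and PRC2 tends to fall just on the enhancer side. Suz12 shares Ezh2's chromatin, so it offers no independent confirmation.

First, mark all PRC1 and PRC2 assignments as unreliable, including Ring1B's, and show their ratios. For Ezh2, H3K4me3/H3K4me1 is 0.42/0.50, or 0.84.

Second, divide H3K27ac by the larger methylation score. Ezh2 is detected well enough for this rough activity estimate, which gives 0.06/0.50, or 0.12. Together with the near tie, that fits repressed promoters, although it cannot prove them.

Third, obtain ChIP-seq from similarly cultured cells, since this bias has been examined in few conditions. Correlate binned Ezh2 and Ring1B signals with each mark, and inspect complete domains with several kilobases of flank.

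Propose looping experiments only if those maps independently support separate distal PRC2 sites.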